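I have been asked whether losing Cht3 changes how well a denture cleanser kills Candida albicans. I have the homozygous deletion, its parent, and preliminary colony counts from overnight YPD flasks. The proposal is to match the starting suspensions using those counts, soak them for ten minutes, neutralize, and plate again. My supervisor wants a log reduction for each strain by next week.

One colony can represent a whole cluster, and this mutant clusters in YPD broth. I would start with excess cells, and one survivor could conceal its dead neighbors. Since the defect depends on growth conditions, I'll grow both strains on nutrient-poor Winge agar at 30°C for 24 hours, restreak for 14 hours more, and harvest straight into PBS, with no broth afterward. The evidence for separation there is slim, so I'll compare cells per particle microscopically before counting. My log reductions will apply to plate-grown cells.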